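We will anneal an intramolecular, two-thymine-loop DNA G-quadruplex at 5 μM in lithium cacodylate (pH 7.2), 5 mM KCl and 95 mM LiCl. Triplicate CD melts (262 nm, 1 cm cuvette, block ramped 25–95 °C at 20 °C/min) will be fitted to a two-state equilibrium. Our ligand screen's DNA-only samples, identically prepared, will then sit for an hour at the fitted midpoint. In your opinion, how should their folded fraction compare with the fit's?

On the obvious reading, a two-state midpoint is the temperature at which half the DNA is folded, so the screen's samples should be 50% folded.

That requires the DNA to be at equilibrium, and at the recorded temperature, throughout the melt. At 20 °C/min, the whole run takes 3.5 minutes and crosses a typical transition in about one. Quadruplexes can take minutes or longer to equilibrate near their midpoint, and these are commonly melted at 1 °C/min or slower. The solution in a 1 cm cuvette will also trail the block: a rough lag of 30 seconds means a 10 °C error. Both effects raise the apparent midpoint, and triplicates will reproduce the same bias.

The equilibrium reading therefore fails. After an hour at the fitted midpoint, the samples should be well under half folded, and possibly almost fully unfolded. Repeat the melts at about 0.2–0.5 °C/min with a probe in the solution, and confirm that heating and cooling curves overlap before choosing the screening temperature.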